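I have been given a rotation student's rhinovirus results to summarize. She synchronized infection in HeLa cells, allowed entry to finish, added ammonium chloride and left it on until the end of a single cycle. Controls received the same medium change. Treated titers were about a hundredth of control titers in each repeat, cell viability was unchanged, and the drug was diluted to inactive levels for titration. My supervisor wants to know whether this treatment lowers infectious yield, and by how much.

The titer fell under sustained treatment, and that decides how I handle these numbers. With a drug left on until harvest, I would be wary of a normal yield. Such a schedule can conceal sensitivity that appears when the dose first arrives during exponential growth, and I would need staggered additions before saying that acidification was unnecessary. Here there is no negative result to defend. The inhibition is already visible, so the ordinary comparison answers the question.

I will calculate log10(treated/control) for each independent repeat, average those values and give a confidence interval. A hundredth corresponds to −2. The matched medium change accounts for handling, the viability readings argue against simple cell death, and the dilution deals with drug carried into the assay.

My summary will say that ammonium chloride, applied after entry and maintained to harvest, lowered infectious yield roughly a hundredfold. Which step it affects, and whether pH is responsible, are separate questions. I need no additional cultures to answer this one, so I can send the figure today.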